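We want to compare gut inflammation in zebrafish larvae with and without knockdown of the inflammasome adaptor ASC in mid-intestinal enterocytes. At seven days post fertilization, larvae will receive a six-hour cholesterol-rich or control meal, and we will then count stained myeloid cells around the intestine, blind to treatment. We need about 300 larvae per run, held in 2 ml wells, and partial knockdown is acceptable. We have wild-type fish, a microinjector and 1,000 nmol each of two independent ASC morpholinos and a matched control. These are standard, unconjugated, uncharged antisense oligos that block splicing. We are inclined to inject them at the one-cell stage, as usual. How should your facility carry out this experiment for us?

By day seven, a morpholino injected at the one-cell stage has been diluted through many divisions, and its effect usually fades after three to five days. The gut epithelium keeps proliferating, so you risk comparing two groups with nearly normal ASC. Any surviving knockdown would also affect myeloid cells, which use ASC themselves. A lower count could then reflect impaired leukocytes or altered development, and you could not assign it to enterocytes.

The larval gut offers another route. By five days the larvae swallow the surrounding water, and specialised mid-intestinal enterocytes avidly take up large molecules from the lumen. Uncharged morpholinos cross skin poorly and resist digestion, so bathing should concentrate them in the cells you want. The uncertainty is how much escapes the endosomes to reach the nucleus, although your tolerance for partial knockdown helps.

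Bathing might seem too expensive, but a 2 ml well at a starting concentration of 20 micromolar takes 40 nmol. At twenty larvae per well, you need about fifteen wells, or five per oligo. That uses 200 nmol of each, leaving enough for a pilot and several runs. Gavage with your microinjector would save material, but adds anaesthesia and possible gut injury to an inflammation assay.

Oligo exposure could itself irritate the gut or change feeding. Your matched control shares that exposure, however, and agreement between two independent morpholinos would make an off-target explanation unlikely.

We would therefore bathe uninjected larvae from day five to day seven, then give each oligo group either meal and count blind as you planned, treating wells as replicates. First, we would run one pilot using RT-PCR to compare ASC splicing in dissected mid-intestine and the remaining body, proceeding only if the change is clear and concentrated in the gut. I am confident that injection would not answer your question, and moderately confident that bathing will give enough knockdown, which is why that pilot comes before the 300 larvae.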